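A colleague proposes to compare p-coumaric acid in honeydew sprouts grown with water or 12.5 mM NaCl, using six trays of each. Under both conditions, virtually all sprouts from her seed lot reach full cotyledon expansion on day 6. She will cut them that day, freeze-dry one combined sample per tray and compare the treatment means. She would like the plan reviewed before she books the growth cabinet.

Combining melon sprouts causes trouble when a tray yields early and late groups about a week apart. Those groups differ severalfold in phenolic acids despite looking alike, and salt can alter their proportions. Here, however, virtually everything is ready on day 6 in both treatments. There is no substantial late group, and the odd straggler carries too little mass to move the result. A second harvest would add work without changing the answer. She should take her single cut of fully expanded sprouts and compare treatments with trays as replicates, as proposed.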